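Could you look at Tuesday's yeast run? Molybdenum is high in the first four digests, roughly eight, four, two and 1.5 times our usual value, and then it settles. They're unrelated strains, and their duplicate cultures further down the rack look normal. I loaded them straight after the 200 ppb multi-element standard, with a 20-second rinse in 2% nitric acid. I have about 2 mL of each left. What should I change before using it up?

This looks like carryover from the 200 ppb standard. Molybdenum sticks to the tubing and spray chamber and washes out slowly in dilute nitric acid, so a steady decay across unrelated strains with normal duplicates is just what you'd expect. The remaining digests are probably fine.

Test the washout before touching them. Run a blank, the 200 ppb standard, then five or six fresh blanks with your 20-second rinse. The same decay confirms carryover and shows how long it takes to clear.

For the rerun, rinse for two to three minutes after the top standard and about 60 seconds between samples. Load the digests only once a blank reads below a few percent of your usual yeast molybdenum. If your samples sit far below 200 ppb, lower the top molybdenum standard too. Should the tail persist, replace the sample pump tubing or try roughly 1% ammonia as a rinse, flushing with water between it and the acid.

If the test shows no tail, suspect contamination of those four tubes. Rerun the highest one after a clean blank, and if it stays high, use the duplicates or digest fresh material.

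Your 2 mL may allow only one measurement, so check the uptake volume with a blank first, and dilute twofold in matching acid if the signal allows.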